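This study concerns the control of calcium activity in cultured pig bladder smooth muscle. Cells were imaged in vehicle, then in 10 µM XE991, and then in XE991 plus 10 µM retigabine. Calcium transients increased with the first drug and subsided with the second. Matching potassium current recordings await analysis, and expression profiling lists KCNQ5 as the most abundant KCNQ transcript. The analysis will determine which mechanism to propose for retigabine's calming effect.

Abundant KCNQ5 points to Kv7.5-containing channels, which 10 µM XE991 only about halves. Retigabine can lift their remaining current beyond baseline, although it scarcely restores Kv7.4. Persistence in XE991 therefore cannot establish another target.

Our primary measure will be current recovery, calculated per cell as (both drugs − XE991)/(vehicle − XE991). Values near or above one will support action through Kv7. We will propose another target if calming persists after near-complete block is verified. Since the literature is mixed, the analyst must check inhibition in these cells before interpreting the imaging.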